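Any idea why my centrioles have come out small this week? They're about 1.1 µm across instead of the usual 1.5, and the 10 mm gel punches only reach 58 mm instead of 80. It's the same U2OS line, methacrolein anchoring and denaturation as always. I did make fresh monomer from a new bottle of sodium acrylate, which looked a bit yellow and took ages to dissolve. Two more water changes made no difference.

The new sodium acrylate is almost certainly responsible. Your centrioles are following the gel exactly: 1.1 µm at 5.8x and 1.5 µm at 8x both give about 190 nm. Anchoring and denaturation are therefore fine, and the gel is simply swelling less. Yellow colour and poor solubility are classic signs of impure or partly polymerised acrylate, which extra washing won't fix.

Remake the monomer with a different lot. A 38% stock should dissolve readily and be clear and nearly colourless. Before using more cells, cast blank gels from the suspect and replacement monomers with the same initiators, and expand 10 mm punches in the same water. A return to about 80 mm with the replacement tells you the problem is solved.

If both stay small, check the bisacrylamide amount, since excess crosslinker also limits swelling, then try fresh ultrapure water in case yours has picked up salt. If you can't get a good lot quickly, make sodium acrylate by slowly neutralising acrylic acid with NaOH to about pH 7.5 to 8, on ice in the hood.

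This week's gels should still be usable with their measured 5.8x factor, at somewhat lower resolution. When you find a good lot, buy extra, store it desiccated at -20 °C, and let it warm before opening.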